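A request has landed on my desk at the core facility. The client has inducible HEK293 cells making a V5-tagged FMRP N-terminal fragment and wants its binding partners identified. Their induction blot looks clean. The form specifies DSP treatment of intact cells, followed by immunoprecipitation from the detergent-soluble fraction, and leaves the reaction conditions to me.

I will recommend starting at 10 µM DSP for half an hour at room temperature. Standard doses, about a hundred times higher, can render this fragment largely insoluble, probably by tying its RNA-protein complexes together. Even diluting to 50 µM could miss the window.

Since these figures rest on little evidence, I will bracket 0.5–100 µM alongside a DMSO control and blot pellets and supernatants. I want the highest dose that shifts neither bait nor endogenous FMRP toward the pellet, with crosslinking confirmed on a non-reducing gel.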